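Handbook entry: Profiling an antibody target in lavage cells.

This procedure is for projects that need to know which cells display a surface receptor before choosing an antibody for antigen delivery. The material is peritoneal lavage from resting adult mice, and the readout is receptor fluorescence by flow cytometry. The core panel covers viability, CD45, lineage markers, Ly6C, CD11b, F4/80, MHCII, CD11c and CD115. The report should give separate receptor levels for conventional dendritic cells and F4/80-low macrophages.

1. Divide the F4/80-low MHCII+ cells carrying both CD115 and CD11c by intracellular RELMα, calling positive cells macrophages and negative cells dendritic cells. This subset contains both, so grouping by CD115 alone can make a dendritic cell receptor look like a macrophage receptor. CD64 cannot separate them, and CD206 does so only partly.
2. To obtain that signal, surface-stain cold, which preserves CD115, then fix, permeabilize and stain for RELMα. Set the cutoff with an identically processed fluorescence-minus-one control.
3. Within the same parent gate, add CD115+ CD11c− cells to the macrophages and CD115− CD11c+ cells to the dendritic cells. These groups also serve as positive and negative staining controls, respectively.
4. Flag Ly6C+ events among the RELMα− double positives as probably monocyte-derived, because maturing monocytes may still lack RELMα.
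5. Measure the receptor in each completed group, mouse by mouse.

The assignment rests on small steady-state chimera experiments and does not guarantee purity. Before applying it to antibody-treated animals, revalidate it, ideally by testing CCR2 or Flt3L dependence.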